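Preparations of respiratory syncytial virus are used to detect antibodies against its fusion protein. After a few refrigerated days, however, most of that protein may have snapped into another shape. Antibodies specific to the original then barely bind, although the protein is still present.

Crystallographers can meet a similar surprise. Over weeks in wet solvent, a usually stable fluorine-bearing group occasionally converts to an acid, so the crystal contains a different compound from the one dissolved. The mechanisms differ, but each specimen changes identity while it waits.

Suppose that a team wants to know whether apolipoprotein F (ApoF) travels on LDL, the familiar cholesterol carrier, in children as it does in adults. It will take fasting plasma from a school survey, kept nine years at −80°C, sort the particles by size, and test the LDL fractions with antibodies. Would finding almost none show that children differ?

Here the perishable feature is the protein's attachment to LDL, which is gradually lost even in deep-frozen plasma. Adult samples this old also look nearly empty, so the team could mistake the age of the tubes for an effect of the donors' youth.

Fresh material is the answer for the virus and the crystal, but this archive may still serve. In adult plasma, detached ApoF forms a distinct peak at about 96 kilodaltons, while an HDL-associated pool at 470 appears stable. The team should assay every fraction from before LDL until past albumin, and check that fresh children's plasma lacks the 96-kilodalton peak. If so, it should estimate the original load as the LDL peak plus the 96-kilodalton peak, leaving the HDL-associated pool aside.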